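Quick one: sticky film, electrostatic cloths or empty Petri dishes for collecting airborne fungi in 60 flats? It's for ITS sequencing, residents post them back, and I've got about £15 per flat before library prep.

I'd use electrostatic cloths. They are cheap, hold their dust in the post and usually collect enough for ITS sequencing. Empty Petri dishes are a good alternative if extraction time is your constraint, as you simply swab them, but they collect less and can crack. Sticky PCR sealing film is also an option, provided a pilot gives enough DNA indoors and the adhesive survives bead-beating. Put a piece straight into the bead tube, since soaking spores off with acetone or ethanol and extracting the dried residue can leave nothing that amplifies.

Give each flat two dry, unscented cloths from one batch, fixed in a folder that opens flat, with about 200 cm² of each exposed. Have residents leave it on a living room shelf about 1.5 m high for four weeks, away from windows and radiators. Sample all flats over the same period, since season strongly affects indoor fungi. They then close the folder, note the dates and post it dry in a zip bag.

Store returns at minus 20 °C, keeping one cloth as a spare. Wash the other in about 30 mL of sterile water with 0.05% Tween 20, pellet the washings and extract with a bead-beating soil kit. Allow roughly £2 for materials, £4 for postage and £7 for extraction per flat.

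Spend the remainder on unopened posted blanks, extraction blanks and a pilot in three homes, as cloths can carry fungal DNA even after autoclaving. A photo of a correctly placed folder will help residents more than written instructions.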